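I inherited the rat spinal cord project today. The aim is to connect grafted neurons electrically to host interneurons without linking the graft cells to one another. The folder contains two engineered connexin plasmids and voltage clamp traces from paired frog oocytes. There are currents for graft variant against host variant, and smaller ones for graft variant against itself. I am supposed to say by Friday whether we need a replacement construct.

I cannot reject this construct on those traces. They are useful for gating and rectification, but oocyte self-coupling sometimes fails to appear in mammalian cells. The cause is unknown and the evidence is narrow, so I must check our protein directly.

On Friday I will propose a two-colour docking assay in HEK293FT cells, where transfer of tagged connexin between neighbours reports junction formation. Each variant will face itself, its partner, Cx36 and Cx43, with incompatible controls and a check of membrane localization.

Then I will patch about ten pairs per condition in a Cx43/Cx45 knockout line, holding at −45 mV and stepping one cell from −160 to +70 mV. Untransfected pairs will define background. I need to set our tolerable leakage beforehand. If the partners couple and both self-pairings sit at background, with confidence limits below that tolerance, we keep the construct. Persistent self-coupling means replacing it.

In rats, I will still record between neighbouring graft cells, because locomotor scores could miss weak connections.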